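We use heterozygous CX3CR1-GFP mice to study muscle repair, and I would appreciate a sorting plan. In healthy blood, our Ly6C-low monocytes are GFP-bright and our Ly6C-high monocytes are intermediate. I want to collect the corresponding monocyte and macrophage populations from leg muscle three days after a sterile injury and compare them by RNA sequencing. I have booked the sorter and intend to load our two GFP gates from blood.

Run a pilot on injured muscle before committing samples to sequencing. Your gates describe resting blood, and reporter expression can change as cells enter tissue and mature. LysM-EGFP offers a warning, since bright neutrophils and intermediate monocytes become largely indistinguishable by fluorescence in established splenic Listeria infection. Whether your reporter does anything similar has to be measured.

Acquire healthy blood and day-three muscle at identical settings. Among live CD45-positive, CD11b-positive cells, exclude neutrophils and eosinophils, and define your Ly6C-high and Ly6C-low populations with antibodies alone. Only then examine GFP.

Calculate the ratio of their GFP medians in each mouse. Next, bin both histograms identically, scale each to a total of one, and sum the lower value from every bin. With equally common populations, even the best brightness gate mislabels a fraction equal to half that sum.

If the muscle populations separate well, set GFP gates on that tissue. If they overlap substantially while the blood controls separate, sort by antibodies. Otherwise, each library would contain a mixture, blurring the expression differences you want to find.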